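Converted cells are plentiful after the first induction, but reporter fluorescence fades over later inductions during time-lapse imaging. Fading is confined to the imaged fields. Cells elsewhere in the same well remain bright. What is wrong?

Your imaging is most likely photobleaching the reporter. Bright cells elsewhere in the same well show that the inducer, medium and construct are working. Phototoxicity is the other possibility, and it matters more because it can change conversion itself.

To tell them apart, stop illuminating a faded field, induce again, and take one image 24 to 48 hours later alongside a previously unimaged field.

- If the cells look normal and fluorescence recovers as new protein is made, it was bleaching, and reducing the light dose should fix it.
- If they stay dim, round up, retract processes or disappear, suspect phototoxicity. Confirm with a viability dye and repeat in fresh wells with much less light.

For the next run, I would make these changes:

- Cut excitation to about a quarter of its current intensity, and recover signal with 2 by 2 binning or a higher numerical aperture objective.
- Take fluorescence images every 30 to 60 minutes, with as few z planes as possible. Use transmitted light for autofocus and more frequent tracking.
- Check that the light is off between exposures, ideally using hardware triggering.
- Drop any UV or violet channel, especially live Hoechst, which is particularly damaging.
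- Use a low background imaging medium without phenol red, so that you need less excitation.

Try the new settings on separate fields in one well, at the current dose, a quarter and a tenth, and keep a few fields that you image only at the end. Choose a dose at which final brightness, cell number and conversion match those reference fields. If even the lowest usable dose causes fading, switch to a brighter or more photostable reporter, such as mStayGold, or image different fields at each time point.

You may still be able to salvage this run by fixing and staining for the reporter and a conversion marker, since antibodies usually recognise bleached protein. Take your conversion efficiency from the unimaged areas.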